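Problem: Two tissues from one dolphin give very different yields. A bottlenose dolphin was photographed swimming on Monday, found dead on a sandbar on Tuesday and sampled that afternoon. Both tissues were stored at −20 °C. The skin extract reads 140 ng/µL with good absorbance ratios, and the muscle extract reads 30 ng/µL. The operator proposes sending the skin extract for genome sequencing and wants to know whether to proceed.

Solution: Go ahead with the skin. Lower-yielding frozen muscle can be the better choice when a carcass has mummified, because long-weathered skin tends to hold fragmented DNA. This animal was alive the day before sampling, so there has been no such weathering. Fresh skin normally gives more and purer DNA than muscle, and it freezes well. Experience with these tissues varies among laboratories, and concentration does not measure integrity, so confirm fragment size on the routine gel and submit once the provider's requirements are met.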